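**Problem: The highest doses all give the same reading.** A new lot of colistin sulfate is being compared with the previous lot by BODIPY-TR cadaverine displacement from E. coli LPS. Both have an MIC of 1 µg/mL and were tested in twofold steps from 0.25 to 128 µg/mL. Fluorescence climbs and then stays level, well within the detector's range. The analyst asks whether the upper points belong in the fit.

**Diagnosis:** Doses well above the MIC can mislead with singly charged, surfactant-like compounds, whose signal may peak and fall, probably because mixed micelles with LPS quench the released probe. The compound here is colistin, a polycationic peptide that does not show this decline. Its level readings are an ordinary plateau.

**Action:** Keep the whole series, since the upper points define the maximum response. Subtract the LPS-plus-probe baseline, fit the usual sigmoidal curve to each lot, and compare the plateaus and half-maximal concentrations with their confidence intervals.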